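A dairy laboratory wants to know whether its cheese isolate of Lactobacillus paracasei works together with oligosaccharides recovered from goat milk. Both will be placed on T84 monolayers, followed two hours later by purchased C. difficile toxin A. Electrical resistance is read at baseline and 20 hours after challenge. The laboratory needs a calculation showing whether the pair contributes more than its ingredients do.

Twenty hours is long enough for these bacteria to multiply, so the inoculum is only their starting density. Approximately, N(t) = min(K, N₀ × 2^(t/d)), where d is doubling time and K is a ceiling around 10⁸–10⁹ cfu/mL. Usable oligosaccharides let a small N₀ approach K. A large N₀ gets there unaided, erasing their growth advantage. This may partly explain why synergy can peak near 10⁵ and disappear above 10⁷.

Growth does not guarantee protection, so measure protection directly. Let R be final resistance divided by baseline. Scaling between toxin alone and a protective reference, toxin with 20% MRS broth, gives P = 100 × (R_test − R_toxin)/(R_reference − R_toxin). Additive ingredients would contribute the sum of their P values, so synergy is S = P_pair − P_bacteria − P_oligosaccharides.

Maximize S across tenfold inocula of washed bacteria from 10³ to 10⁸ cfu/mL, all challenged. Unchallenged resistance can miss an overdose, and pH 5 is compatible with protection. Because 10⁵ rests on limited evidence, repeat the titration for this pairing.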